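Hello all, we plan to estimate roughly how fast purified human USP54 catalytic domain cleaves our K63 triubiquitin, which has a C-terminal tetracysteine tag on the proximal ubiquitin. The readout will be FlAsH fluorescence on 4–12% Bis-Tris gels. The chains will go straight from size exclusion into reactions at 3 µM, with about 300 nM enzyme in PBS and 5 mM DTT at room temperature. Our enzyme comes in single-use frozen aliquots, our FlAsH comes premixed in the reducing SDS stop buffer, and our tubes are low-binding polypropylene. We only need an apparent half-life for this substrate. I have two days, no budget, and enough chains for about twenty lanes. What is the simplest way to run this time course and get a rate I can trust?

My first thought is one reaction, sampled into stop buffer, with the loss of triubiquitin followed over time. I want to see whether anything separates that signal from actual cleavage.

Could the label alter the rate? FlAsH only meets the chains as SDS stops the enzyme, so it cannot. The tag might, but the tagged chain is the substrate you want to measure. Oxidised cysteines would label poorly, but fresh chains, DTT and reducing stop buffer make that unlikely. Size exclusion, single-use aliquots and low-binding tubes likewise leave little room for aggregates, freeze-thaw damage or adsorption.

What will I see after a cut? Only species retaining the proximal ubiquitin fluoresce, each with one tag. Cutting either linkage therefore moves one label out of the triubiquitin band. Dividing that band by the sum of the tagged bands gives the uncleaved fraction and cancels lane-to-lane differences in loading and labelling. Tagged monoubiquitin could crowd the front in MOPS, so I would choose MES running buffer.

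Could saturation or product inhibition bend the curve? Possibly, but the time to half cleavage remains a valid apparent half-life at these concentrations. The real unknown is the timescale, which calls for wide spacing.

So I would run the ordinary time course. On day one, take a substrate-only zero, add enzyme, and stop equal aliquots at 0.5, 2, 5, 15, 30, 60 and 120 minutes. Process them identically, image below saturation, and read off where the uncleaved fraction crosses one half. On day two, use the remaining lanes for two independent reactions, each with a zero and four points bracketing that estimate.

I expect a steady decline and repeats that agree well within twofold. I cannot predict the half-life itself, but I am confident this design is adequate for a rough value.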